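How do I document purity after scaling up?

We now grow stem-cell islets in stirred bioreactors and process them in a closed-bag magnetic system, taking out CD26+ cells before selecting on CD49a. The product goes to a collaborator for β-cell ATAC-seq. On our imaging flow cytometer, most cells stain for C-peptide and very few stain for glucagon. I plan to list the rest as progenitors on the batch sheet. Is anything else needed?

Run another aliquot with C-peptide, somatostatin and DAPI before naming that remainder. Your system uses the same markers as a bench column, and δ cells can travel with β cells through those two selections. They lack both C-peptide and glucagon, so they would land in your "progenitor" category. Your collaborator could then mistake their open chromatin for β-cell regulatory regions.

Gate on focused, nucleated single cells and collect at least several hundred. Inspect double-positive images to distinguish attached pairs from true polyhormonal cells. Using all DAPI+ singlets as the denominator, enter the C-peptide-only share as estimated β purity and the somatostatin-only share as δ carryover. List double-positive and double-negative cells separately. If the latter are plentiful, try SLC18A1 on a further aliquot.

The δ share can exceed a tenth, which is enough to matter in a bulk assay. The evidence is limited and labs disagree, so check several of your own reactor runs. If you find appreciable carryover, ship the product as β-enriched with δ cells and include the percentages.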